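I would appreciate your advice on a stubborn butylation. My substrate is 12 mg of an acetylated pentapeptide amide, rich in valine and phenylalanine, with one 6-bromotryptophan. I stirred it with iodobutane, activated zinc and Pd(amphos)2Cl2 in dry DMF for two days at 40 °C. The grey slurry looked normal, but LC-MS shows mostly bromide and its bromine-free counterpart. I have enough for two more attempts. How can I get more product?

Spend both attempts on the solvent. Your peptide probably dissolves poorly in DMF, which goes with both stalling and bromine loss, and zinc slurry hides undissolved solid. More heat or catalyst is unlikely to help. Run one vial in anhydrous 3:2 DMF/DMSO and one in 3:1, inspecting dissolution before the peptide meets the zinc. Degas with argon and leave everything else unchanged. Keep DMSO the smaller share, because it is less effective alone. Neither ratio is firmly established, so let LC-MS decide, aiming for 80–90% product with debromination below 10%.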